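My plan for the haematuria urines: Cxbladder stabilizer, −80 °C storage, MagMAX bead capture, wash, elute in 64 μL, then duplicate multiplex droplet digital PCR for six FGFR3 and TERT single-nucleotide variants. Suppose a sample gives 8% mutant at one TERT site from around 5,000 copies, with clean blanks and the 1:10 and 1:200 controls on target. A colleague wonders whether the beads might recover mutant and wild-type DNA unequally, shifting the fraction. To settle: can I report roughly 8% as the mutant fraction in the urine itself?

The beads capture DNA through its backbone, so a single substituted base gives them essentially nothing to discriminate on. To turn a true 4% into 8%, they would have to recover mutant molecules about twice as efficiently as wild type. Even an implausibly large 10% preference would only move 8% to about 8.7%.

An indirect bias is possible if tumour DNA is more fragmented and short pieces are lost. However, capture generally falls off most for very short fragments, many of which would not span your amplicon anyway. A large shift would require much of the amplifiable mutant DNA to sit in that narrow size range, and nothing here suggests that.

Nor is anything likely to saturate. Your 5,000 copies represent roughly 17 ng, or perhaps 100–200 ng in the whole eluate if that count came from one aliquot, against a bead capacity typically in micrograms. Spread over roughly 20,000 droplets, they give 0.25 copies per droplet, comfortably within range. About 400 are mutant, so the 95% counting uncertainty is roughly ±0.8 percentage points, probably larger than any bead bias. The blanks and controls support the PCR measurement, with the 1:10 control close to your result.

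Yes, you can report roughly 8% as the mutant allele fraction at that TERT site in the urine's amplifiable DNA. That denominator includes DNA from leukocytes and normal urothelium, so the figure is not the percentage of tumour cells. No correction for bead recovery is needed.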